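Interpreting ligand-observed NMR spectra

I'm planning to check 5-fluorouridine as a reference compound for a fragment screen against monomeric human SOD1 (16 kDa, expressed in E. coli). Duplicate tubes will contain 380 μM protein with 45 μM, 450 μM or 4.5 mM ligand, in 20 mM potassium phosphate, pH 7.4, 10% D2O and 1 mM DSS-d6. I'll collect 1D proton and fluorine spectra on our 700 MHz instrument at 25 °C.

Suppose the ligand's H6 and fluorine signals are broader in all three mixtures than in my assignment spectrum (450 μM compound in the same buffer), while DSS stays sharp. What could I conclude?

You could reasonably conclude that 5-fluorouridine binds reversibly to your SOD1, making it a plausible reference compound. Broadening alone would not establish its site or affinity.

Sharp DSS argues against poor shimming or increased viscosity, and the fluorine signal cannot be distorted by overlapping protein resonances. At 4.5 mM, a single site could hold at most about 8% of the ligand, so broadening of the whole signal implies exchange between free and bound states, as is typical of weak fragments. You should see the most broadening at 45 μM and the least at 4.5 mM.

Could stray paramagnetic copper mimic this? It would have to be available to the ligand in solution, but SOD1 binds copper very tightly and usually emerges from E. coli short of it unless supplemented. Relaxation by protein-bound copper would mainly amplify the effect of nearby binding.

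Since slower tumbling and chemical exchange both contribute to linewidth, use a fuller chemical shift titration if you also want a dissociation constant.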